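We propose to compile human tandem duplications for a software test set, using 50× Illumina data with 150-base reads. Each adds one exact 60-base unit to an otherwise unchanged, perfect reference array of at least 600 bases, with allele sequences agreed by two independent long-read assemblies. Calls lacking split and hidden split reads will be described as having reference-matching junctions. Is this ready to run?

Review: Most readers will fear false long-read calls, but agreement between independent assemblies answers that.

My own hesitation was over treating missing evidence as identity, since a differing sequence may simply be recovered badly. In melting-based genotyping, a variant under a primer can hide one allele, probably by reducing its amplification. Among duplications generally, most unsupported junctions are distinguishable and probably just poorly sequenced, so one normally measures distinctiveness and error-free coverage before naming a cause.

That mistake, however, requires a distinctive junction to exist. Adding an exact unit to a perfect array four times the read length creates no 150-base window that the reference lacks. Even flawless sequencing at unlimited depth could not yield a read that aligns better when split. The description follows from the allele sequences you already have, so keep it and run the comparison as proposed.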